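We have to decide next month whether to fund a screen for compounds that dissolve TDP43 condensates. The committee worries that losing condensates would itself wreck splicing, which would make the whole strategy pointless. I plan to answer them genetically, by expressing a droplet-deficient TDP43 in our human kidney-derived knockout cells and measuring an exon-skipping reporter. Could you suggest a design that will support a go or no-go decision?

Base the decision on a mutant with only the disordered region's phenylalanines changed to serine, and measure endogenous splicing as well as your reporter. In cultured human cells, this mutant blocks visible condensation and largely preserves splicing.

The obvious alternative, replacing every aromatic flanking the conserved helix, could cancel your screen for the wrong reason. It cripples reporter skipping almost as badly as a C-terminal deletion, at least partly because two tryptophans contribute separately from droplet formation. Leave them, the tyrosine and the helix intact.

For the committee's imaging panel, put GFP in place of the RNA recognition motifs and plot droplets against nuclear fluorescence 24 hours after transfection. For splicing, compare the full-length mutant with wild type and the deletion at matched expression. Add RT-PCR of ATG4B, DNAJC5, GPSM2 and ITPR3 in stable lines with 2–4 µM nuclear TDP43.

Expect slightly reduced reporter activity and roughly normal cryptic exon skipping. That answers the objection for bulk condensation in these cells, although compounds could also disrupt smaller assemblies that the mutant may retain. With that result, recommend funding the screen, and use the same endogenous splicing panel to select among its hits.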